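Counting closely paired sister astrocytes is meant to reveal recent cell division in the mouse cortex. As the tissue matures, however, sisters separate more slowly, and some probably never part. The count stays high when hardly any cells are dividing.

The yeast Pho8Δ60 assay can err the other way. It tracks self-digestion through a build-up of activated enzyme, and can miss activity in growing cells, probably because growth thins the enzyme out. Each method mistakes a stock for a rate.

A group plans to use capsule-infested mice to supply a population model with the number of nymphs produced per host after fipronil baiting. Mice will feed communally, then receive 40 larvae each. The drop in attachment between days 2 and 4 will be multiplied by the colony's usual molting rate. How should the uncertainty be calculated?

The input is a change in stock, which cannot separate inflow from outflow. Dead larvae persist as old astrocyte pairs do, while successful feeders, like the enzyme, are lost from the measurement. Late or newly noticed larvae cover their absence. The model would receive too few nymphs and promise too much control.

No confidence interval repairs subtraction's overstatement of efficacy. Gather replete larvae twice daily from individual moats under treated and control mice, hold them for about eight weeks, and count the nymphs that actually emerge. Calculate intervals with hosts as the replicates, retaining any high-yielding mouse, because one animal that ate little bait may produce the treated group's entire output.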